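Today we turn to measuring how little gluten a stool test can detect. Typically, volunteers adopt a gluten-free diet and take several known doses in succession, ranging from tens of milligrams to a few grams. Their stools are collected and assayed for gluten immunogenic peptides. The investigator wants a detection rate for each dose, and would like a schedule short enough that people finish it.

Give the smallest dose first, and after any gram-scale intake wait longer than a week as well as requiring negative stools. That includes the diet your volunteers ate before enrolling. About four days should suffice after 50 mg, while two weeks is a cautious choice after grams.

Why not move on as soon as the test turns negative? Because excretion can stop for days and then resume, a week or more after a large dose. What comes out then looks, in concentration, much like a new small dose. You would credit the wrong capsule and make the assay seem more sensitive than it is.

When you analyse, time each positive from every earlier dose. Allow half a day to three days for 50 mg, and half a day to at least eight days for 2 g. Assign it only if exactly one window fits. Call overlaps indeterminate, and report rates with those cases counted as detected and then as undetected.

The evidence for these intervals is thin. Test yours by having some volunteers skip the later dose while following the same rules and sampling.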